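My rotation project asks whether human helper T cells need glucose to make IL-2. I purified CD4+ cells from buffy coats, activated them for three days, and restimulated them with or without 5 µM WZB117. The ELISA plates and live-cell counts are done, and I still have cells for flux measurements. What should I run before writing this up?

Your ELISA values arise from cells powered by both glycolysis and respiration. WZB117 can curb respiration from 1 µM but abolishes glycolysis only around 100 µM, so 5 µM cannot be presumed selective. Findings vary, so check yours.

Titrate 1–100 µM against vehicle in glucose-free medium with glutamine. Follow oxygen consumption from baseline for 25 minutes, then add 1 g/L glucose and measure acidification. Require a strongly suppressed acidification rise with unchanged respiration and viability. Probably no dose will qualify, in which case test IL-2 by withdrawing and restoring glucose.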